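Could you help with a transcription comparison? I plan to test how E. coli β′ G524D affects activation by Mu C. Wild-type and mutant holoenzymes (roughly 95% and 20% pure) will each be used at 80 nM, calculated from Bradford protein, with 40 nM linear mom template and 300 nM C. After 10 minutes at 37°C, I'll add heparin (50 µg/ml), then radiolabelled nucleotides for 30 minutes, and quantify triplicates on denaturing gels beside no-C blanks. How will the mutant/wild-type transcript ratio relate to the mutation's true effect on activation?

What does a band on this gel actually count? Heparin captures free polymerase and largely prevents reinitiation, so I am counting productive, heparin-resistant complexes formed in the first 10 minutes. That depends on activation by C, but also on how much working enzyme is present.

Bradford measures contaminants too. At nominally 80 nM, I get about 76 nM wild-type holoenzyme but only 16 nM mutant, against 40 nM template. The wild type could fill every promoter, whereas the mutant could fill at most 40%. The 30-minute incubation cannot close that gap in a single round.

What would I see if G524D did nothing? With fully active enzymes and tight binding, the ratio would be roughly 0.4. If yield instead scaled with enzyme concentration, it would be roughly 0.2. A lower active fraction in the cruder preparation would reduce it further, so this is large enough to imitate a convincing activation defect.

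Could the no-C blanks rescue me? Fold activation would help in principle, but mom transcription without C is very weak, so I would be dividing by something near background. Subtracting the blanks corrects nothing about enzyme amount.

I therefore expect the ratio to understate the mutant's ability to be activated, by roughly 2.5- to 5-fold, creating or exaggerating a defect. I would purify the mutant further, match the preparations by active enzyme on a C-independent promoter such as lacUV5, and titrate both on mom. Only a loss at mom relative to that control would support a specific activation defect.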